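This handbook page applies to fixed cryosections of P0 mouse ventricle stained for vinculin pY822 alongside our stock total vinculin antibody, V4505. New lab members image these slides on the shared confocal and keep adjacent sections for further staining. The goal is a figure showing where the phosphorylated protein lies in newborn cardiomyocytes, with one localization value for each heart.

1. Retain puncta that lack V4505 staining. This antibody misses the main, cytoplasmic pY822 pool, possibly through altered conformation, so requiring overlap discards real signal.

2. Outline whole cells with alpha-actinin and junctions with N-cadherin, because neither depends on detecting vinculin.

3. Subtract background and report mean junctional pY822 over mean cytoplasmic pY822, so that both compartments count.

4. Confirm that puncta disappear in Y822F hearts, because removing the phosphosite tests specificity directly. Phosphatase treatment and a second phospho-antibody are less conclusive fallbacks.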